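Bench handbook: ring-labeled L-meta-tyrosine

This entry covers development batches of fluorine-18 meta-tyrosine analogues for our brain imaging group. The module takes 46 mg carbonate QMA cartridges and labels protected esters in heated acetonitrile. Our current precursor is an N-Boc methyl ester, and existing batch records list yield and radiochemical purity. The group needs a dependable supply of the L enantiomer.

1. Obtain the N-trityl tert-butyl ester first. It can keep almost complete enantiopurity, probably because its alpha proton is shielded and less acidic. Boc with tert-butyl is intermediate. Expect our current precursor to racemize almost fully, even if tosylate replaces hydroxide.
2. Rinse the cartridge with 2 mL of water. Omit bicarbonate, which increases the basicity of the tosylate eluate.
3. Trap the fluoride and wash with 0.5 mL of anhydrous methanol to remove water. Elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol, which avoids adding hydroxide but still releases resin base.
4. Remove the methanol, which hinders labeling, at 60 °C for 5 minutes under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile and start with 5 minutes at 85 °C.
5. Verify the outcome, because support for the precursor ranking is thin. On a chiral column that resolves the racemate, measure enantiomeric excess, 100 × (S − R)/(S + R), for precursor and product.
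6. If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Treat a standard of known excess identically to reveal losses from hydrolysis.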